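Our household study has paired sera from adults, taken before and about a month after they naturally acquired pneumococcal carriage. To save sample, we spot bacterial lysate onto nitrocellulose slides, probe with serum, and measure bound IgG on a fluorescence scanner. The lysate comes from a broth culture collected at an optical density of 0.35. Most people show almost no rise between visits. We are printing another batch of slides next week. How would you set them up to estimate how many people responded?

The most useful change is to print biofilm lysate beside the broth lysate. Carried pneumococci grow in aggregates and biofilms, and the antibodies they induce tend to react more strongly with cells grown that way. Pairing the visits cannot reveal a rise against proteins that are scarce in the spots.

Start with a strain that gives strong adherent growth by crystal violet staining, or you will gain little. Inoculate Todd-Hewitt broth containing 0.5% yeast extract at 1:100 in a polystyrene dish, and incubate without shaking for 24 hours at 37°C in 5% CO₂. Rinse twice with PBS and recover the attached cells. Process these and mid-log cells of the same strain with one lysis procedure, then print equal protein amounts with matched detergent.

Probe both visits together at an unsaturated dilution, including buffer spots and a low-reactivity control serum. For each lysate, subtract background and calculate each person's change from baseline. Report both sets of results before labeling anyone a nonresponder. Human evidence is sparse and no correction factor is established, so you must rerun the sera to learn how much the old slides missed.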